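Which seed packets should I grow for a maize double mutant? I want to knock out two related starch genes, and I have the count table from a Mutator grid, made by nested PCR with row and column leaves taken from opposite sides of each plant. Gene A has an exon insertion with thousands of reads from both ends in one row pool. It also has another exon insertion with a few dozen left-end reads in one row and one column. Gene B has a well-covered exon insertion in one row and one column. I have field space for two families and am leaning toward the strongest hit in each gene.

Grow the gene B family and the weaker gene A family, provided those few dozen reads clear background.

The strong gene A hit lacks a column. An inherited insertion should be in leaves on both sides of the plant, so this one is probably a somatic sector. Two junctions show that an insertion exists, but cannot show that it reaches the seed.

Read count is a poor guide because each junction's repeat variant and flank affect amplification. Real insertions can differ by hundreds of times, far more than genotype explains, and one end often vanishes altogether. However, a given junction performs similarly in different pools, so its reappearance is good evidence.

Sum both ends for each site, then multiply by the mean pool total divided by that pool's total. Set a low floor from stray counts in unrelated pools. Keep sites above it in exactly one row and one column, and order the packet at that intersection. Be wary if both pools contain many single-axis sites, which suggests active transposition. Genotype the seedlings before crossing to confirm inheritance.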